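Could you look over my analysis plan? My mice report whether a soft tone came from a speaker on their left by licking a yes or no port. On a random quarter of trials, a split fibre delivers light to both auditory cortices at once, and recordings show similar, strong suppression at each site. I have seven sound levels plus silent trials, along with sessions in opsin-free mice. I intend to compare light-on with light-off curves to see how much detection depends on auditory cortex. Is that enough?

Yes, that comparison suits your experiment. I would worry if you were suppressing one hemisphere at a time, which can drive answers toward "no" or "yes" depending on the side and make a deficit look too large. Your split fibre suppresses both equally, so you are not creating that imbalance, even though the speaker sits on one side.

Go ahead as planned. For each mouse, fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) separately with the light on and off. Take the change in b1 as the sensitivity effect, and give its confidence interval across mice. Add d′ at each level, using the silent trials from the same light condition. Run the identical analysis on the opsin-free animals to catch effects of the light itself.

Report b0 and false alarms too, as you normally would. Silencing has affected bias differently in different labs, and those two numbers let you check your own case. You can answer your question with the sessions you already have.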